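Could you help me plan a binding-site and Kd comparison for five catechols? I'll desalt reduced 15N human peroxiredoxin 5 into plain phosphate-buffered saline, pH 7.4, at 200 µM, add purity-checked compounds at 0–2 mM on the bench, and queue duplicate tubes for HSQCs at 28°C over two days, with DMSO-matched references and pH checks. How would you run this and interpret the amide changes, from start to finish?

An amide peak reports any change in its surroundings, so consider what you would see if none of these compounds bound. At pH 7.4 in air, catechols autoxidise, helped by trace metals, to quinones and hydrogen peroxide. Peroxiredoxin 5 consumes peroxide rapidly, forming its Cys47–Cys151 disulfide and rearranging the active site, and after desalting nothing can reduce it again. Quinones can also attach to its cysteines.

The amounts matter here. Air-saturated buffer holds roughly 250 µM oxygen, and oxidising just 1–2% of 2 mM catechol could modify around 10–20% of your protein. That is readily plausible over two days at 28°C. You would get dose-dependent changes at the expected binding site, which duplicates could reproduce and the DMSO and pH controls would miss. As planned, your apparent Kd ranking would probably mix affinity with oxidation rate and queue position.

I would use degassed buffer with about 0.1 mM EDTA and 2–5 mM fresh DTT or TCEP, matched in every tube. Check the reductant's own effect on the spectrum, since DTT can occupy this active site. Add fresh compound just before acquisition, seal under argon, and finish each series within a few hours. Record reduced and deliberately peroxide-oxidised protein as references. Then repeat the top concentration after the longest wait, desalt it, and confirm that the original spectrum and intact mass return without further reduction.

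Weak reversible binding should move peaks progressively along straight lines, independently of sample age. Fading peaks, new peaks at the oxidised positions, or changes that survive desalting indicate chemical modification. Map only the reversible shifts, combining proton and scaled nitrogen changes, and fit several residues globally with the quadratic binding equation. Compare sites from those patterns, and report a lower limit for Kd wherever the curve barely bends by 2 mM.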